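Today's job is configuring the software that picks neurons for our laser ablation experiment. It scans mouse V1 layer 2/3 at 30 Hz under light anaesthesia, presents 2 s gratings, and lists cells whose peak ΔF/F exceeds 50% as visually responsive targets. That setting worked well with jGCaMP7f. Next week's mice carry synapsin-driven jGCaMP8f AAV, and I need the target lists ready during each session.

I'd have guessed that better single-spike sensitivity meant more targets. But for gratings at 30 Hz, jGCaMP8f peaks are around 0.4 times those of jGCaMP7f, compared with 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. Fast transients crest between frames and probably accumulate less.

A cell that once reached 100% might now reach 40% and be skipped. I'll replace the floor with a one-way ANOVA for an evoked increase at P < 0.01. Since the ratio is only approximate, I'll check expected amplitudes in healthy jGCaMP8f mice using our exact stimulus and frame rate.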